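Weak neutrophils in a cow's blood sample might suggest a sickly cow, when the tube has merely spent the day in a refrigerator. These white cells start dying by their own internal programme within hours, even when chilled, so isolation should begin within about three hours. More generally, cold slows a specimen's machinery without necessarily halting it.

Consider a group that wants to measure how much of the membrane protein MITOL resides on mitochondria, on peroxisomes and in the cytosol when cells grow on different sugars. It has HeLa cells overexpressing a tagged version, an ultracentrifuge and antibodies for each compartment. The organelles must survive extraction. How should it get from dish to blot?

Any extraction gentle enough to spare organelles also spares enzymes, so the homogenate, like the blood, may keep changing on ice. The change here is one of location. MITOL can come loose in substantial amounts despite spanning the membrane four times, probably because the protein-extracting enzyme p97 remains active. The group could mistake that for a cytosolic population.

No safe waiting time is known, so homogenize without detergent and proceed at once, keeping everything cold. Include the p97 inhibitor NMS-873 in the buffer, initially at 10 µM, with a vehicle comparison because its benefit apart from the spins is unproven. After removing nuclei, collect a mitochondria-rich pellet at 3,000 × g and a peroxisome-rich one at 100,000 × g. Blot equal cell equivalents of both and the supernatant, and confirm locations by imaging intact cells.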